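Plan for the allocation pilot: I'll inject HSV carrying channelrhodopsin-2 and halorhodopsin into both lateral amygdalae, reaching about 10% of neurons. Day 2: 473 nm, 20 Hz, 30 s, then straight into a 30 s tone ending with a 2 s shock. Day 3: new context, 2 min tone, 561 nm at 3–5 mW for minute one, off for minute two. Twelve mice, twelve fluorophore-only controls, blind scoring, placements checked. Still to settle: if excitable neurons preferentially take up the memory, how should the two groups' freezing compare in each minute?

The blue light should leave the infected neurons more excitable than their neighbours as the tone and shock arrive. If that biases recruitment, they will hold a disproportionate share of the trace, and halorhodopsin lets you silence those same cells on day 3, while HSV expression is still strong.

One worry is that lighting the amygdala, or silencing any tenth of its neurons, might reduce freezing regardless of allocation. Your fluorophore controls cover heating and distraction, both of which should be small at 3–5 mW. They don't cover random silencing, but a random tenth would remove only about a tenth of the trace. Recall would have to be unusually fragile for that to produce a large deficit, and distributed fear memories generally tolerate such losses. An opsin group without pre-training blue light would formally establish this in the full study.

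The fixed order also means that light is confounded with time into the tone. Extinction over two minutes should be modest, however, and would lower freezing in minute two, working against the predicted recovery.

If excitable neurons preferentially take up the memory, opsin mice should freeze clearly less than controls in minute one, though probably not at baseline levels. In minute two, their freezing should rise to roughly the control level as the cells resume firing. Controls should freeze substantially throughout, perhaps declining slightly. The result to look for is a group-by-minute interaction, with a gap under yellow light that largely closes when it goes off.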